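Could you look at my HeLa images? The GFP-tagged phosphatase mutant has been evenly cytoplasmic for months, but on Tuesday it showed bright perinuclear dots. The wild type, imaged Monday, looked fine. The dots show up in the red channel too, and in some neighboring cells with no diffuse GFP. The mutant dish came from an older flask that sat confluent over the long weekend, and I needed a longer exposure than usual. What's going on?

Going by your description, the dots are most likely autofluorescent lysosomes in cells stressed by sitting confluent. That material emits in both green and red and collects around the nucleus, and your longer exposure would bring it out. Dots in neighbors without diffuse GFP also argue strongly against the mutant aggregating. Monday's wild type isn't a fair comparison, because the culture history and exposure differed.

The quickest check is to image untransfected cells, ideally from the same old flask, at Tuesday's settings. The same dots there would settle it. You can also try the DAPI channel in unstained cells, where autofluorescence often shows and EGFP barely does.

For the repeat, use a healthy culture or a fresh thaw, passage it twice without exceeding about 80% confluence, and image mutant, wild type and untransfected cells together at identical settings in phenol red-free medium. If you still need the long exposure, check transfection efficiency or, for a stable line, loss of expression.

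Should the dots persist in fresh cells, test for mycoplasma and, if you transfect transiently, include a reagent-only dish, since lipid complexes can also produce fluorescent puncta. I'd only suspect real relocalization if you see green-only dots confined to expressing cells, which you could confirm with anti-GFP staining in far red.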